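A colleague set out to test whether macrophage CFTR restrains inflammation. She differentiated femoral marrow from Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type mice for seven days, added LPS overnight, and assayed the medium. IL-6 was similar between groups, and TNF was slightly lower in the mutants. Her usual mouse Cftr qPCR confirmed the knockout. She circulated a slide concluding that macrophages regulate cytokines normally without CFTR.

The Tg(FABP-hCFTR) in the donor name is what matters here. Although its promoter is intestinal, this transgene is expressed in macrophages, and her mouse primers would overlook it. The slide should say that the cells lack mouse Cftr but probably contain human CFTR. Rescue could explain the cytokines, although evidence for that functional effect is thin.

She should repeat the stimulation using nulls free of the transgene and wild-type littermates. If gut obstruction prevents this, LysM-Cre deletion will serve, with Cre-matched controls and measured deletion efficiency. Enlarging the present groups would only compare more CFTR-expressing cells.

Before interpreting the repeat, she should test DNase-treated macrophage RNA for both the disrupted mouse region and human CFTR. The controls are wild-type macrophages, human epithelium expressing CFTR, and reactions containing no reverse transcriptase. Any product seen only with cross-species primers needs sequencing to identify its source. An antibody that detects either species should then confirm that the protein is absent. Only then can her cytokines address whether macrophages need CFTR.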